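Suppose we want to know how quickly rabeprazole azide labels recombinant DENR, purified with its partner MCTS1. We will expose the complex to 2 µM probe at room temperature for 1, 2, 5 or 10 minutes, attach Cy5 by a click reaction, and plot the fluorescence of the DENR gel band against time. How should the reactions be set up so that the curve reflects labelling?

Band brightness is label captured, minus label lost, plus dye background. To follow capture, we must keep the other two terms small. Probe alone serves poorly, giving a faint, diffuse DENR band and signal on MCTS1.

Capping thiols with N-ethylmaleimide (NEM) ought to cut capture too. However, the cysteines holding zinc mostly escape it and still take the probe, and the band becomes brighter and tighter, by eye at least.

So include 1 mM NEM with the probe. Since NEM won't stop labelling, end each interval by rapidly removing free probe. Click with 1 µM DBCO–Cy5 for 2 hours and separate without reductant. Early addition has no proven edge over prompt capping afterwards, the order to keep for live cells, so run both series with dye-only controls. NEM gradually releases zinc, which makes any rate specific to these conditions.

Why would a blocker increase the signal? Most likely, free thiols otherwise strip or move the disulfide-linked label by exchange. They also react with the dye, and capping deals with either problem.

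Use the early series if its bands are stronger and cleaner, and the late series if they aren't.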